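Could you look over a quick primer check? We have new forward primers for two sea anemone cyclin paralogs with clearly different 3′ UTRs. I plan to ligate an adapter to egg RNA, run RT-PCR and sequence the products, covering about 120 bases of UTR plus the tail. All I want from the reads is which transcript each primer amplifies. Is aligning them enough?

These reads arise by amplification between your gene primer and the ligated adapter, so each contains UTR followed by tail. Such cyclin amplicons show much more uridine at the start of the tail than other methods do, which calls for an independent library when tail composition is the question. You are only identifying transcripts, and your 120 UTR bases do that whatever the tail contains. Trim the adapter and tail, align the remainder to the genome, and count reads per locus. Keep each primer whose products map to its intended paralog.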